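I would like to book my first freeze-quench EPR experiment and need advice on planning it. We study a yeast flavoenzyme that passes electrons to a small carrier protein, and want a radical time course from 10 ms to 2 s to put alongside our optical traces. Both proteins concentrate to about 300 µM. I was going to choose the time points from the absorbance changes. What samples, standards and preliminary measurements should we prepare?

Choosing times from the optical traces is a good start, but repeat those at the EPR concentrations, buffer and temperature, using a short pathlength, because binding kinetics may change. Equal mixing gives at most 150 µM of each protein, or 75 µM if you premix them before adding substrate. Packing roughly halves the signal again.

Before booking, hand-freeze a sample with plenty of radical to confirm detection and measure power saturation. Flavin radicals are usually easy to see at 77 to 120 K, while an iron-sulfur or haem carrier may need helium cooling.

I'd start with 10, 25, 50, 100, 250, 500 and 2000 ms, duplicating points near the expected peak. Keep points where the absorbance is flat, since overlapping changes can hide a rising radical. Budget roughly 0.3 to 0.5 mL per syringe per point, plus priming, and confirm that with the facility, since it could mean 5 mL of each stock.

Include buffer, each protein oxidised and reduced, a reaction without carrier, and a long-time endpoint. Bring 100 µM copper EDTA or a nitroxide for spin counting under nonsaturating conditions, using matched tubes. Ask for a myoglobin and azide calibration, because freezing adds several milliseconds to your earliest point.

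If optical and EPR yields disagree, carrier binding may be altering the semiquinone's absorbance. Check by mixing preformed semiquinone with reduced carrier and comparing with their dilution-corrected summed spectra, confirming by EPR that the radical survives.

Keep solutions anaerobic if the reduced proteins react with oxygen, and practise packing with a cheap protein. If material is tight, begin with three points covering the rise, peak and decay.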